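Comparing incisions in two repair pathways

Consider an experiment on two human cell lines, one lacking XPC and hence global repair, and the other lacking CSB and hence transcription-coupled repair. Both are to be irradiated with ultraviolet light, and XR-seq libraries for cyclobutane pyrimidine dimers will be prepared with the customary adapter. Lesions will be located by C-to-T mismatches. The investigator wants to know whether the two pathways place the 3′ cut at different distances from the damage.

An XR-seq read is the product of excision, adapter ligation, amplification and computational trimming, and its boundary need not be the one the cell made. In human dimer libraries, reads of 20–24 nucleotides show a large excess of ends followed in the reference by the first three bases of the 3′ adapter. Short reads also have too many lesions unusually near their 3′ ends. The probable explanation is mispriming within the insert, which causes insert bases to be trimmed as though they were adapter.

A direct comparison of read ends thus risks underestimating the distance in both lines. If the libraries contain different shares of affected reads, it could also suggest a pathway difference where there is none. Alignment quality offers no defense, because the remaining sequence is still genomic. Nor does a minimum length cleanly solve the problem, since authentic human products span about 22–30 nucleotides.

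The decisive step is to sort reads by the sequence beyond them. After trimming and alignment, retrieve the three reference bases adjoining each 3′ end. For a forward alignment, these are the three bases after its highest coordinate. For a reverse alignment, they are the reverse complement of the three before its lowest coordinate. Remove every read for which they equal the adapter's first three bases, using one rule for all lengths and both cell lines. Some sound reads match by accident and are lost as well, so any background sites used for sequence comparisons must undergo the same exclusion.

Next, locate the mismatch in each surviving read that has one, count the nucleotides from it to the 3′ end, and plot a distribution for each line.

This treatment substantially reduces the abnormal short reads, although excess matches to the first two adapter bases remain and should not be taken as a pathway's signature. Excluding all two-base matches sacrifices far more data for little improvement. Base the comparison of the XPC-deficient and CSB-deficient cells on the distributions obtained after the three-base exclusion.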